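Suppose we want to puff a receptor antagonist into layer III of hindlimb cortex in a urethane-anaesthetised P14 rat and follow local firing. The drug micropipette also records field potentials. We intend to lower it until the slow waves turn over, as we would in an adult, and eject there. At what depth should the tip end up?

Stopping at the polarity change assumes that it occupies the same layer at every age, and it does not. It lies near 400 µm, in II–III, in adults, but around 750–900 µm, in IV–V, at P14. The drug would land below its target.

The pipette reports only its position relative to the reversal. Call the reversal's depth below the pia R, and the centre of layer III L. The tip belongs a distance D = R − L above the reversal. Since R changes with age while layer thicknesses stay similar, D must be measured at P14.

In two or three P14 rats under the same anaesthesia, insert a dye-coated linear probe through all layers, with a distant reference. Read R from the sign change of the dominant delta waves. Read L from the stained track, multiplying section distances by the ratio of living to sectioned length.

The juvenile transition can be too gradual to locate precisely, and passing it would mean overshooting. We will therefore zero at the pia, advance directly to L, and eject there.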